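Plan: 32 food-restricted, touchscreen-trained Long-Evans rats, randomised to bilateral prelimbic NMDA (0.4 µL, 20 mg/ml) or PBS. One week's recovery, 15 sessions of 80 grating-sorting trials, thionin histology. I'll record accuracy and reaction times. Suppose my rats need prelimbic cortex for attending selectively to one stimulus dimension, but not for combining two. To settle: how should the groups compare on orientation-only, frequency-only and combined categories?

NMDA kills neurons near the injection site while largely sparing passing fibres, and PBS animals share the surgery, so group differences should reflect loss of prelimbic neurons. Orientation-only and frequency-only categories require a rat to attend to one dimension and ignore variation in the other. Combined categories make both dimensions informative, leaving nothing to filter out.

Lesioned rats should therefore learn both single-dimension tasks more slowly than controls, with lower accuracy across the 15 sessions, though they may still exceed chance. The two deficits should be similar if the dimensions are equally discriminable. On combined categories, the groups should learn at about the same rate. Reaction times could lengthen on the impaired tasks, but the hypothesis makes no firm prediction about them.

The key test is the lesion-by-task interaction on accuracy, comparing single-dimension with combined categories, in rats with lesions confirmed by thionin. Preserved combined learning would also argue against a general visual, motor or motivational deficit, since all tasks use the same kind of stimuli, responses and rewards.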